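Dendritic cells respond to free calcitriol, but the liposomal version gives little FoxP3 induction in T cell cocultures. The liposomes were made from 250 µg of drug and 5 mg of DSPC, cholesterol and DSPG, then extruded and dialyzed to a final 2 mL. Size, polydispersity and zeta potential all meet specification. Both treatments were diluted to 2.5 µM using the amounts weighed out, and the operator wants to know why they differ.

The likeliest cause is that the liposomes contain very little drug. DSPC with cholesterol retains about 2% of film-loaded calcitriol, making the intended 2.5 µM closer to 0.05 µM. Tight packing of saturated chains may exclude the drug, although that explanation is untested. Well and poorly loaded vesicles have similar sizes and zeta potentials, so both pass physical checks.

1. Replace DSPC with unsaturated DOPC unless you need a rigid membrane. This is the main fix, raising retention to about 60%. Exchanging anionic DSPG for cationic DPTAP will not help.

2. Predict the stock in µM as 2.4 × drug added in µg × fraction retained / final volume in mL. This recipe should give around 6 µM with DSPC or 180 µM with DOPC.

3. Confirm that the cells can tolerate the volume and lipid needed for your highest dose. Reaching 2.5 µM would make the DSPC stock about 40% of the culture, compared with about 1.4% for DOPC. A weak stock may make dendritic cells tolerogenic yet fall short of inducing FoxP3.

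4. Set aside samples before extrusion and after dialysis, and assay calcitriol and lipid by reversed-phase chromatography. Calculate percent loading as 100 × final drug concentration / initial drug concentration, multiplied by final volume / initial volume. If drug and lipid fell together, vesicles were lost. If drug fell much further, loading was poor.

5. Repeat the coculture using each batch's measured content, since poorly loaded batches can vary by as much as their mean. Include free calcitriol and empty liposomes at each batch's lipid dose.

6. Reassay after storage. Size and charge can hold for months at 4 °C without proving that the drug stayed inside.

The retention estimates come from one laboratory. Rely on step 4, especially if you change the drug, drug-to-lipid ratio, cholesterol content or purification method.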